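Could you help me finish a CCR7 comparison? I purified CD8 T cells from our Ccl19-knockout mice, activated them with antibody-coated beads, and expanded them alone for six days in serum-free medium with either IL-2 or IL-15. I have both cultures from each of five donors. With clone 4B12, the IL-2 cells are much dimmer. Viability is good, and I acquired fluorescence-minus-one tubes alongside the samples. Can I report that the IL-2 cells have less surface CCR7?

Yes, provided the routine checks hold. Your direct stain suits this experiment.

Dim 4B12 staining can mislead when one group has been surrounded by more chemokine, as in an inflamed lymph node. Bound ligand, especially CCL19, hinders the antibody even though the receptor is still on the surface. In that setting, you would stain paired aliquots with and without a brief, cold acid wash before comparing expression.

Your cells cannot make CCL19, however, and they have spent six days without serum, added chemokine or stromal cells to supply CCL21. There is no ligand to strip, so acid would only add a risk of damage. Proceed as usual.

1. Confirm that both cultures were stained with the same cell number, antibody concentration, time and temperature, and acquired with the same settings.
2. Gate live, single CD8 T cells, excluding any leftover beads.
3. Subtract each culture's fluorescence-minus-one median from its CCR7 median. Separate backgrounds matter here because IL-2 blasts tend to be larger and more autofluorescent.
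4. Inspect the histograms. If there are two peaks, report the percentage positive as well as the intensity.
5. Calculate the difference between cytokines for each donor, and run a paired analysis with the five mice as your replicates.
6. If the difference holds, report lower surface CCR7 after expansion in IL-2. Any claim about transcription or homing needs its own measurement.

Revisit the question if you transfer these cells into wild-type hosts, whose tissues will supply ligand. Evidence for masking is limited and varies between laboratories, so check it at that stage by staining spare cells after incubation on ice with and without CCL19.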